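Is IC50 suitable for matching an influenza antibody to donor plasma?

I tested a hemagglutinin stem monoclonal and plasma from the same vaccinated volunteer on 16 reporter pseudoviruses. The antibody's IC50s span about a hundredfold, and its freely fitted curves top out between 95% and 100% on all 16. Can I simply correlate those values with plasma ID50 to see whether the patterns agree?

Yes. IC50 causes trouble when curves plateau near or below half inhibition, because viruses the antibody recognizes get labeled resistant. That is when a control-validated IC20 is useful. All your curves reach at least 95%, so IC50 already captures the activity on every virus.

Calculate Spearman's correlation between IC50 and ID50, and check whether the plasma neutralizes the same strains. A strong negative correlation supports a shared specificity, since lower IC50 and higher ID50 both mean greater sensitivity. Confirm the assignment by independently mapping the plasma's target.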